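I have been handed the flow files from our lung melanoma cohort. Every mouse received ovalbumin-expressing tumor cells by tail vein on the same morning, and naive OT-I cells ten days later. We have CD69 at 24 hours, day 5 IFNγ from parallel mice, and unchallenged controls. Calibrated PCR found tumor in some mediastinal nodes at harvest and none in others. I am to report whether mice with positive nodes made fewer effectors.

The usual move is to compare clean nodes with invaded ones, which misleads when the clean nodes come from mice injected a day before transfer. Those mice prime unusually well, probably because dying injected cells activate antigen-presenting cells. Once lung nodules are established, even small ones can trigger CD69 yet yield little IFNγ in tumor-free nodes. Invasion then gets blamed for the fading of an injection effect.

Could that happen here? Every transfer was on day 10, so both groups are equally far from injection and well past its immediate aftermath. The ordinary comparison stands.

I will gate on donor cells, set positivity from the controls, and calculate the IFNγ-positive percentage for each mouse. Then I will report the difference between PCR groups with a confidence interval, showing CD69 alongside it. Any difference is an association, since invaded mice may also carry more tumor.

Both groups may turn out low. Laboratories disagree about how general that early defect is, so I will check our clean nodes before describing them as either competent or impaired.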